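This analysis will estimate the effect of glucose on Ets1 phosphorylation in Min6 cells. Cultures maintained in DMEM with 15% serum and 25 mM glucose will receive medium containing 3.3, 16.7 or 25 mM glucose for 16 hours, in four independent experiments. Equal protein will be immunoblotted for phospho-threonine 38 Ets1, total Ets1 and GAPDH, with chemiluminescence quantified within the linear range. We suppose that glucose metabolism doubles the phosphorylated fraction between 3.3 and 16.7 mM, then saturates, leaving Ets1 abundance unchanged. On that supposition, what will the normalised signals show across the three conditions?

With the 3.3 mM condition set to 1 in each experiment, the ratio of phospho-threonine 38 Ets1 to total Ets1 should be about 1, 2 and 2 at 3.3, 16.7 and 25 mM glucose. Total Ets1 relative to GAPDH should stay near 1 throughout, and phospho-Ets1 relative to GAPDH should follow the same rise and plateau. Because detection is within the linear range, the similar values at the two higher concentrations can be read as saturation of the biological response. The ratios give the fold change in the phosphorylated fraction, not its absolute size.

One thing that could flatten this pattern is the cells' history. They are maintained at 25 mM, so all start with high phosphorylation, and the comparison depends on the 3.3 mM cultures losing it. For carry-over to hide the difference, the phosphate would have to persist for most of the 16-hour incubation. Glucose metabolism in these cells adjusts within minutes, and regulatory phosphorylation generally turns over within minutes to a few hours, so there is ample time to reach the new level. The 25 mM cultures simply remain on the plateau.

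The expected reading therefore holds. Allowing for ordinary blot-to-blot scatter across the four experiments, we should see a roughly twofold higher phospho-to-total ratio at 16.7 mM than at 3.3 mM, no further increase at 25 mM, and unchanged total Ets1.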